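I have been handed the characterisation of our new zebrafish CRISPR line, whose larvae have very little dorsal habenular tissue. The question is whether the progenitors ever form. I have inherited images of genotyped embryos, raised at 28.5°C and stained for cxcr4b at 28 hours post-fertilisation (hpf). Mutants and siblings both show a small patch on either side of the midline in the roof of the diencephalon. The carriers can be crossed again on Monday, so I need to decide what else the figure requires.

Above all, I need cxcr4b at about 36 hpf, scored outside the pineal. The patches in my images are probably pineal projection neurons, which express this gene and can persist when habenular progenitors are missing. At 28 hpf, even a wild type has at most a few positive habenular cells, on the left.

I will combine fluorescent in situ hybridisation with HuC/D and a nuclear stain, then take dorsal confocal sections. Since HuC/D labels neurons in both structures, I must outline the pineal by anatomy before scoring each flanking habenula. Absence only counts if essentially all stage-matched siblings are positive and the mutant retina still stains.

I will grow part of the clutch to 48 hpf for brn3a, leaving tectal signal out of the score. Losing both habenular markers would point to an early progenitor defect, although separating failed specification from delay or death would take more work. Normal cxcr4b followed by reduced brn3a would suggest a later problem.

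For now, my entry reads: "Epithalamic expression is preserved, probably pineal. Progenitor formation is undetermined."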